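Can something that is over before an experiment begins decide its result? Ask someone who counts Pseudomonas aeruginosa. A short stay in phosphate-buffered saline leaves these bacteria alive, yet many then fail to form colonies on rich agar with triclosan, an antimicrobial they ordinarily tolerate. Handle them in broth and the colonies appear.

Or ask someone who studies fear. Mice that watch others receive a tone and a shock pick up that fear more readily themselves. House the watchers alone from the previous day, however, and they freeze less in the same training session.

We know neither mechanism. What the cases share is that preparation leaves a mark which identical testing doesn't remove.

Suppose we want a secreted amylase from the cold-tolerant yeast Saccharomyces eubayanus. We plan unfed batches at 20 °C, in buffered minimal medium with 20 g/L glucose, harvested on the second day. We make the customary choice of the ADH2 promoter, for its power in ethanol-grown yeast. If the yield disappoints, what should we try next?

You may want to change the secretion signal, but first ask how these cells were prepared. Ethanol is our agar plate or training session. Running out of glucose is our saline or lonely night, and the ethanol-grown cells behind our choice of ADH2 were spared it. We might spend months improving secretion of a protein that is barely being made.

In Saccharomyces cerevisiae, ethanol-grown strength fails to predict post-diauxic strength, and ADH2 falls short about thirtyfold, possibly because protein synthesis is limited by then. We can rehouse a mouse, but our batch must run out of sugar, so try promoters that rise as it does. SSA1 peaks near 48 hours and HXT7 near 24. Our cooler, different yeast may not follow suit, so compare both with ADH2 using GFP, measure glucose to locate the shift, and sample every four hours around it and onward to harvest. Then give the amylase to the best two.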